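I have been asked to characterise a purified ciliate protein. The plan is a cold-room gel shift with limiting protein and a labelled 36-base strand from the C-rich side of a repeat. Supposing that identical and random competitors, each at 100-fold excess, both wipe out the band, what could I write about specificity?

I notice that I would be judging one contender after letting many others chase the same limited thing. A good contender can disappear that way. In mass spectrometry searches, admitting doubtful sequences lets them claim spectra that belong to true peptides, and correct identifications fall.

My protein molecules are the spectra, and random DNA supplies the false claimants, although these would win by numbers. With saturating probe, tenfold weaker DNA at this dose leaves about 9% of the signal. I could easily call that nothing and write off a real preference.

So the protein could still be strongly selective, and I would not even have offered it the G-rich strand. I could write only that it binds DNA, including unrelated DNA in excess. To say more, I need direct affinities for the C-rich strand, G-rich strand, duplex and matched scrambles. I will load each at about 60 response units for surface plasmon resonance, start with 50 to 800 nM protein, and compare apparent dissociation constants.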